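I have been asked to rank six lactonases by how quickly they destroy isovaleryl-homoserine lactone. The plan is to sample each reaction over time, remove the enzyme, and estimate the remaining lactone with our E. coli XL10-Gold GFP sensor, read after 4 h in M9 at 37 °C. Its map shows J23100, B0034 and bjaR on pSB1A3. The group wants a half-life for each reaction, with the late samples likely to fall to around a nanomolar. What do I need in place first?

Every half-life will rest on converting fluorescence to concentration, so I need a good sensor before I need a good fit. This one spans only three- to fourfold from blank to saturation, because heavily expressed BjaR turns GFP on by itself. My late samples would sit on a large background. Subtracting it would leave its noise behind, and the fastest enzymes would be hard to separate.

First, I'll rebuild bjaR with B0033 in place of B0034, still starting at ATG, and leave GFP's translation untouched. It feels backwards, but less BjaR means about ten times less background and about four times more induced signal under these conditions. Freed resources might explain the extra signal, though I don't need the explanation to use it.

Second, that swap pushes the EC50 up about fourfold, just where my late samples need sensitivity. I'll add S107R, which pulls it down about sixfold to below 1 nM and preserves the rest of the response.

Third, I'll read fluorescence and optical density at zero, 1 nM and saturating lactone, next to the old sensor, a bjaR knockout and cells lacking GFP. Any signal the knockout shows above autofluorescence needs a separate fix, perhaps at the reporter promoter.

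Fourth, every plate gets a fresh standard series in matching reaction buffer. An old calibration won't describe the new strain. I'll dilute early samples onto the rising part of the curve, convert fluorescence per optical density to concentration, and multiply by the dilution factor.

Finally, where decay is first-order, I'll plot the natural log of concentration against time, take k as the negative of the slope, and calculate the half-life as 0.693/k, using equal enzyme concentrations throughout.

I'll order the B0033 and S107R construct today and schedule the enzyme runs for after its calibration.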